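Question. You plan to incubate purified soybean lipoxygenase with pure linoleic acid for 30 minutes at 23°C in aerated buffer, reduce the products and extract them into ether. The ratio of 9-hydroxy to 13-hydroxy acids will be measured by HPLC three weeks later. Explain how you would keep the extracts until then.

Model answer. Three weeks separate the reaction from its measurement. Such a gap distorts a profile if the sample contains both a reactive compound and something for it to react with.

With lipoxygenases, the candidate is a leukotriene A-type epoxide. The one made from α-linolenic acid, unlike leukotriene A4, apparently outlasts incubation and extraction, and storage in methanol slowly converts it into two methoxy artifacts in equal amounts.

However, an epoxytriene requires a substrate with at least three double bonds. Linoleic acid has two, so this intermediate cannot form, and the compounds being measured are ordinary hydroxy acids that keep well in methanol.

I would therefore follow normal practice: evaporate the ether without heating, dissolve each residue in methanol, and store it under argon at −80°C until analysis.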